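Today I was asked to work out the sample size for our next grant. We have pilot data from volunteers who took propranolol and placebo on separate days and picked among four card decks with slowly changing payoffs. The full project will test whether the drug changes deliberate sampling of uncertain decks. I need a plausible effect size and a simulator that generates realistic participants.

My sample size will inherit any bias in the pilot estimate. Repetition reaching beyond the last pick mimics uncertainty avoidance, so a drug that reduces it could disguise lost exploration.

I'll first refit with P ∝ exp[β(μ + φU + ρH)], using Kalman means μ and counting in U the distinct alternatives picked since each deck's last turn. Each H starts at zero and moves a fraction α towards one when picked, otherwise towards zero. Both ρ and α get drug shifts, as do β and φ. Since masking isn't guaranteed, I'll simulate power across the φ shift's whole posterior.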